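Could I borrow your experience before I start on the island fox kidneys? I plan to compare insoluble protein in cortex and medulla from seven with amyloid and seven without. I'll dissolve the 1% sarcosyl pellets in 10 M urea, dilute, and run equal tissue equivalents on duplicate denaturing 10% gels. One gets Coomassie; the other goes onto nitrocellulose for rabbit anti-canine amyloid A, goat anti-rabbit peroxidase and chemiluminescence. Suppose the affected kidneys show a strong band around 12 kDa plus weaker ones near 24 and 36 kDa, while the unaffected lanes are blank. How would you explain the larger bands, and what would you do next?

Let's start with what makes the light: peroxidase, wherever the secondary sticks. Could it be sticking to fox immunoglobulin trapped in the deposits? Light chain runs near 25 kDa, so that deserves a thought. But if we had no amyloid A and only immunoglobulin, we'd expect bands near 25 and 50 kDa, with no dominant 12 kDa band or evenly spaced ladder. Binding to ordinary kidney proteins should also light up our unaffected lanes. Neither fits well.

Could the gel mislead us? On 10% Tris-glycine, 12 kDa runs near the dye front, so our smallest size is approximate. That wouldn't create two larger bands confined to affected animals.

So we most likely have amyloid A monomer, dimer and trimer, either incompletely dissociated or reassociated after the urea was diluted. We can't infer that those oligomers existed free in the kidney. Next we'd cut the matching regions from the Coomassie gel for mass spectrometry, expecting serum amyloid A peptides in all three, and include a secondary-only strip with the next blot. We'd keep the urea fresh and avoid heating it, since carbamylation would complicate the peptide analysis.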